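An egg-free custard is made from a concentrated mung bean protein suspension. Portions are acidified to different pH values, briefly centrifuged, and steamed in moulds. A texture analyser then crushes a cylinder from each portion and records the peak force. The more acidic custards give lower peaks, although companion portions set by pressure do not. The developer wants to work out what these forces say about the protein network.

Pair each peak force with a small-strain storage modulus, G′, and a photograph of the cut custard. The need for both follows from how the cylinder forms.

A bubble rises only if its surroundings flow. Acid can weakly gel the mixture, so air may survive a short spin. Steaming then expands and merges the bubbles, while pressure shrinks them. Void size can thus depend on both acidity and process.

During crushing, stress concentrates around voids and starts cracks. Peak force therefore depends on the network and its flaws, and one number cannot determine two unknowns.

G′, measured at a fixed frequency within the linear range, involves no cracking and generally responds less to voids. It mainly tracks the network, while the photograph shows the flaws.

It follows that lower force with steady G′ and larger voids implicates defects. Lower force and lower G′ without voids make network weakening plausible. This argument does not exclude coarse aggregation. As an unvalidated check, degas before gently acidifying, and see whether voids diminish and force recovers.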